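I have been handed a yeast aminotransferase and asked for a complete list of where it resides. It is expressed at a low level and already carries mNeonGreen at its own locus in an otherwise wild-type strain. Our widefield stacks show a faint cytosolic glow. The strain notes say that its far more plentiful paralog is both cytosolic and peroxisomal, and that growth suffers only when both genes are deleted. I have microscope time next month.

I should delete the paralog in the tagged strain and image it beside its parent, with a peroxisomal marker and matched exposures. An abundant, redundant partner can leave one pool of a scarce protein undetectable, so longer exposures alone cannot complete my list. My second test will be a strong-promoter fusion in wild type. Peroxisomal signal in both tests would support targeting, whereas overexpression alone might be misrouting the protein. The evidence for this effect is thin and comes from plants, so I will let these strains decide and record which condition reveals each location.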